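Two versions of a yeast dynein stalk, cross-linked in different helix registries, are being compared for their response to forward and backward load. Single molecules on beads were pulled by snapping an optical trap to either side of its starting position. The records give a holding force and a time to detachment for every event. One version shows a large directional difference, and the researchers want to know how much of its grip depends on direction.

Every detachment time belongs to a bond that has experienced both the holding force and the rise to it. A snap makes that rise extremely steep and can introduce asymmetry, possibly by changing how the bond breaks. Removing early detachments leaves survivors with the same history, so the loading itself must change.

Let force climb slowly at rate r(F). For release rate k, the surviving fraction is

S(F) = exp[−∫ k(f)/r(f) df], integrated from 0 to F.

Differentiation gives the rupture-force density p = kS/r, and therefore k(F) = r(F)p(F)/S(F).

To apply this, sweep the stage under a motionless trap, with stiffness times speed near 5–6 pN/s. The integral starts at zero, so exclude attachments formed under load. Take r from the force slope in the 200 ms before rupture. Compute bootstrapped curves for each construct and direction, compare rupture forces by a Kolmogorov–Smirnov test, and include a known asymmetric control.

Only one fragment is known to show this history effect, so check each construct against its snap data. Wherever the curves separate, report protocol dependence and explore slower rise times.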